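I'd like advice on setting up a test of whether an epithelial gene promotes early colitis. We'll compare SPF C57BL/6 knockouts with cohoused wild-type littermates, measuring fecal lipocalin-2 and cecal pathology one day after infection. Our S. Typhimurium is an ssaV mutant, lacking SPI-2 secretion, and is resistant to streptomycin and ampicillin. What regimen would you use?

Most reviewers would ask whether the genotypes carry different flora, but your cohoused littermates address that.

I would think more about the fact that you are seeking a reduction, which requires controls that respond strongly. When a model starts by depleting resident microbes, the strength of the response can depend on which ones remain, even if the incoming organism thrives regardless.

Your controls are vulnerable in just this way. Following standard streptomycin pretreatment, an SPI-2 mutant can colonize well while day-one lipocalin-2 stays under the 200 ng/g inflammation threshold. Functional SPI-1 is no guarantee. With both genotypes near baseline, an important gene would look dispensable.

Ampicillin is the more dependable pretreatment, giving around a hundred times as much lipocalin-2 through an unidentified trigger. Recheck your stock's resistance, then give both genotypes a single gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Infect 24 hours later with the usual 5 × 10^7 CFU. The evidence comes from few colonies, so try some wild-type animals first, looking for about 10^9 CFU/g feces, lipocalin-2 far above threshold and clear cecal pathology at one day.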